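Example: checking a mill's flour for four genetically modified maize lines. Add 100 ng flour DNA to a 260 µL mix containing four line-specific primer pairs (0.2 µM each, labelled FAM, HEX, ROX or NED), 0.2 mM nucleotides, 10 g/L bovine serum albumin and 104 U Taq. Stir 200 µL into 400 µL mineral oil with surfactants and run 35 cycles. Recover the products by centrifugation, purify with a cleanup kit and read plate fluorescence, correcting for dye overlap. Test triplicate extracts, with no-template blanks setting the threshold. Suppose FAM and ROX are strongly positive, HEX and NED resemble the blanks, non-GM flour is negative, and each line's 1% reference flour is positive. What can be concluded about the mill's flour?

Plate fluorescence reports any labelled DNA that survives cleanup, so leftover primers, primer dimers or off-target products could imitate a positive. To explain strong FAM and ROX signals, however, they would have to be abundant in this sample while absent from the controls. The blanks account for primer carryover and dimers, and the negative non-GM flour argues against amplification of ordinary maize DNA. Dye overlap has been corrected, and the intervening HEX and NED channels remain at background.

The negatives could mislead if too few templates entered the reaction or if the abundant targets outcompeted them. About 77 ng of DNA is emulsified, or roughly 30,000 haploid maize genomes, so a line at 1% supplies roughly 100–300 copies. That is ample, as the positive reference flours confirm. The emulsion largely separates templates into different droplets, limiting competition, and the two strong signals show that the extract is amplifiable. A line at a few hundredths of a percent could still be missed.

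The flour can therefore be reported as containing DNA from the two lines assigned to FAM and ROX. The HEX and NED lines were not detected, in an assay shown to detect each at 1%, although lower traces are not excluded. The result is qualitative: endpoint brightness does not give a GM percentage, distinguish mixed grain from a stacked hybrid carrying both events, or address lines outside the panel. Event-specific quantitative PCR would be needed for comparison with a labelling threshold.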